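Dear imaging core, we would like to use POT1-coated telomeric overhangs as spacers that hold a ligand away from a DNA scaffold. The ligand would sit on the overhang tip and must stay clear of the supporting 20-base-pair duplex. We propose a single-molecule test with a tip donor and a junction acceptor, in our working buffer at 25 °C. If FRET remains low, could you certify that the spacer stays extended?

We could not certify it from that test. Your specification requires clearance from an entire object, but the measurement covers one location on it. Energy transfer fades over a few nanometres, so a free end can come close to an unmonitored part of the object and produce little signal.

In your device the object is the duplex, and only its junction would be monitored. POT1 binds tightly, yet the bound overhang can briefly loop toward sites further in. A junction acceptor makes these visits look smaller, so the error would favour passing a spacer that periodically delivers your ligand to the scaffold.

Persistently low FRET from that pair would not exclude looping, and shifting the acceptor a few base pairs can expose much larger excursions. Please send three constructs, all with the tip donor, carrying acceptors at the junction and around four and eight base pairs into the duplex. We will measure each with and without POT1 in your buffer, using frames of 100 ms or less. Since spikes can last under a second and appear in a minority of molecules, we will inspect several hundred traces individually. Our report will give the fraction that move and the highest reproducible FRET at each position, so that you can judge clearance at all three sites.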